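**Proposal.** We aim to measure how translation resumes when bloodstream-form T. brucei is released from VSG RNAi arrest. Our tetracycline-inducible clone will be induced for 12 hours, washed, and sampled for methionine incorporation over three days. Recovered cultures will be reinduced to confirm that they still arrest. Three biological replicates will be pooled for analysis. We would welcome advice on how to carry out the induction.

**Review.** Overgrowth by RNAi escape mutants is the familiar concern, and the planned reinduction already checks for it.

What should guide the induction is that all the measurements come after it is supposed to have ended. Whenever an effect is reversed by rinsing away its cause, any unnecessary amount added at the start raises the residue, and the apparent recovery rate may partly reflect clearance.

If the authors default to 1 µg/ml tetracycline, several hundred times the requirement, residue could keep VSG mRNA low. Translation would then seem slower to recover than it is. This risk is plausible, though not established.

I advise doxycycline at the minimum that gives complete arrest. It is a fact about this system, known from one line, that 300 pg/ml is sufficient and can be washed away well enough, despite tight binding to the repressor. Tetracycline, at the roughly 2 ng/ml needed, is reported to differ more from run to run, a drawback when pooling replicates. In tetracycline-free serum, try 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside routine induction, and select the lowest that reliably matches it. Apply that dose at about 3×10^5 cells per ml, wash in 20 ml, and resuspend with selection drugs but no inducer.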